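Can a binding signal survive removal of the binding domain? With some plant immune receptors it does. A pathogen protein still comes down with the receptor after its recognition domain is deleted, because other regions sustain the association. Judged on that result alone, the domain would seem to do nothing. More generally, when an outcome has two sources, measuring it after eliminating one understates what that source normally does.

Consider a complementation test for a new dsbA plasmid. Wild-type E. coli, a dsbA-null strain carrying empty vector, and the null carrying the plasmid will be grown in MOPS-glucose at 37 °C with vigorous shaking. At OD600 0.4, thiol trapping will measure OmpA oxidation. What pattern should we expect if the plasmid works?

The test assumes that the signal vanishes with the deleted part. Here DsbA takes the place of the recognition domain, and the disulfide that of the pull-down band. The second source, however, lies in the growth conditions and is probably air oxidation, so a further deletion construct is not the remedy. With ample oxygen, OmpA oxidizes without DsbA in minutes, much faster than the cells double. All three strains will therefore show considerable label. A working plasmid may seem to add little over the empty vector, making it hard to distinguish from a faulty one.

Aerated cultures underestimate DsbA dependence, however uniform the shaking. Grow every strain both with aeration and, from a thin inoculum, in completely filled, sealed 15 mL screw-cap tubes. Upon opening, immediately add 1.8 mL to 200 µL of ice-cold 100% (w/v) TCA. Judge rescue within the sealed set, where the empty-vector mutant should lose much more label and a functional plasmid should restore it toward the wild-type level.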